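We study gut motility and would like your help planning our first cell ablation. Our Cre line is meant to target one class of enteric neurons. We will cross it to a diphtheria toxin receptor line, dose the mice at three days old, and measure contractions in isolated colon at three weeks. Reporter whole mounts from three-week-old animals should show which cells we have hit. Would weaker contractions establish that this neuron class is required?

You would first need to know which other cells were lost, so prepare reporter whole mounts at three days as well as three weeks. The reason comes from the newborn mouse brain. One thalamic driver gives cortical layer 6 a dim label that vanishes within a week, and ablation takes out about half of that layer's marker-positive neurons. Your line may behave differently, but late whole mounts alone cannot tell you.

List every cell type labeled at either age, including faint cells and non-neuronal ones. At three weeks, count each with its own marker in equal-sized fields from matched segments of colon. Express the result as 100 × ablated count / control count, taking controls from Cre-negative littermates given the same toxin dose.

Should another cell type be reduced, stain it for the receptor at three days. You would then need to remove your target by a route independent of this driver, and remove the other type alone, to see which loss weakens contractions. Book the early collection now, and regard every cell type labeled then as potentially ablated until you have counted it.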